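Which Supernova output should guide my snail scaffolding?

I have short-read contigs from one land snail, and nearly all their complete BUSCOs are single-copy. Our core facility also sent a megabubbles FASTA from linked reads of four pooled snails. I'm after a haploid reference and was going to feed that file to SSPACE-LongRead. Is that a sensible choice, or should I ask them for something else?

People usually take the most contiguous guide available and trust the scaffolder merely to order their contigs, but guide sequence can end up in the result. Yours spells out both haplotypes of phased regions, and pooling probably adds more redundancy. Predict the outcome from that file: many or most complete BUSCOs could come out falsely duplicated despite your clean contigs.

Ask for a library from one snail, exported with `--style=pseudohap2`, and use only one of the two FASTAs. Whether re-exporting the pooled run would suffice is untested.

Vet the new file too, because pseudo-haplotypes can retain spare alleles. Run BUSCO, map reads to look for stretches at half the usual depth, and compare its length, omitting scaffolds under 250 bp, with a k-mer estimate from that snail. If those checks suggest haplotigs, apply Purge Haplotigs and repeat them.

Finally, compare duplication and length before and after scaffolding. A tool that never imports or repeats sequence should add no copies, but confirm that yours behaves that way.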